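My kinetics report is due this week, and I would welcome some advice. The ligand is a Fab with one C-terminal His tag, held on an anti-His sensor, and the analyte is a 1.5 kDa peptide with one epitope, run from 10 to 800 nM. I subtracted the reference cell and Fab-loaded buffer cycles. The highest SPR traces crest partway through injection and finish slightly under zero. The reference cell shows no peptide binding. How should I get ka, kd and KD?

Fit association and dissociation separately, ending each association segment before it turns down and letting dissociation settle to a free offset. Use this in place of a global 1:1 fit.

Your traces suggest that peptide binding is releasing some Fab from the sensor. Buffer cycles cannot reproduce a loss that needs peptide, even when they carry Fab. At these masses, shedding 1% of the Fab removes about a third of the full peptide response. A model that must return to zero will tend to make kd too high, and the premature crest distorts ka.

Export the subtracted traces and trim each injection at its plateau. Fit what remains to R = Req × (1 − exp(−kobs × t)). Plot kobs against molar concentration C, fit a straight line with a free intercept, and take its slope as ka.

Next, reset time to zero at the end of injection and fit R = A × exp(−kd × t) + offset. Make sure the software permits a negative offset for each curve. Divide kd by ka to get KD. Should the rates prove too fast to resolve, fit the plateau heights before the decline to Req = Rmax × C/(KD + C), and quote only KD.

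Then test the answer, because the explanation is unproven and the procedure has not been confirmed by an independent technique. The kobs plot should be straight, its intercept should be compatible with kd, and kd should not increase with concentration. Move the window boundaries and drop the 800 nM curve. A constant offset only approximates ongoing loss, so shifting estimates or curved residuals call for a new run with more stable capture, for example through biotin.

In the report, list everything you excluded and specify Fab format and anti-His capture, as both choices can affect affinity. If your final assay uses full-length antibody, measure that too.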